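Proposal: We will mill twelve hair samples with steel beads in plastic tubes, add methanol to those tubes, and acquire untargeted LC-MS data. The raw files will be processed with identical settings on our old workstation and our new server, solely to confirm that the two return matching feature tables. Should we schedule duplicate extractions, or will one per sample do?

Review: Solvent will be sitting in a container that has just been abraded, which usually matters because damaged plastic sheds extractable compounds. In hair profiling, these add false features and can suppress real ones, so one normally moves the dry powder to a clean tube and weighs it.

That contamination may well occur here. To mislead you, though, it would have to affect the comparison, and both computers will read the very same files. Any plastic peak or weakened signal is presented equally to each, so a mismatch must arise in the processing.

One extraction per sample will do. Extract in the milling tubes as proposed, process the files on both machines, and compare the tables row by row.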